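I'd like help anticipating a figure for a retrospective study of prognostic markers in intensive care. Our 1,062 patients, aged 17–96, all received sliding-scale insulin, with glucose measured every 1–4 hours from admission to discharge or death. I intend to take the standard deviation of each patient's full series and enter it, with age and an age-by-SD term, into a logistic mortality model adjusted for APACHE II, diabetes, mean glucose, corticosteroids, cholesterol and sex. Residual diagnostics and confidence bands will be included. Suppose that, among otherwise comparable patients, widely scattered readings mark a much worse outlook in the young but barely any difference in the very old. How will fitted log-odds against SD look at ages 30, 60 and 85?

You should see three straight lines fanning out: a steep rise with SD at age 30, a moderate rise at 60, and a nearly flat line at 85. The age-by-SD coefficient will be negative. Because that term is linear, the slope at 60 will be roughly half that at 30. Older patients will probably start higher at low SD, with the gap closing as SD increases. Confidence bands will widen at extreme SD values and at sparsely represented ages.

Could hypoglycaemia manufacture this pattern, since it both raises SD and accompanies death? It could contribute to the overall slope, but to create the fan it would have to track SD or mortality very differently in young and old patients. Everyone received sliding-scale insulin, you adjust for severity, diabetes and mean glucose, and nothing here suggests such a difference. Low readings are also part of the scatter you are evaluating, so their contribution would not invalidate a prognostic association.

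Keep those patients in, and expect a slope that flattens progressively with age.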